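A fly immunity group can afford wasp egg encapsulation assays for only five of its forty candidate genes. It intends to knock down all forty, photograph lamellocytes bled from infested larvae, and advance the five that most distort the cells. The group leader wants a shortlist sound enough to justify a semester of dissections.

A gene's rank reflects both its role in shape and how thoroughly its protein was removed. Weak silencing can therefore drop the best candidate before any dissection. Build the ranking with Tep4-Gal4. Despite its progenitor reputation, it drives lamellocyte expression more strongly than atilla-Gal4, as judged by reporters. Before discarding a gene, stain for protein loss in lamellocytes against the spared plasmatocytes beside them. Anchor the scale with stellate frl, Rac2 or Cdc42 knockdowns, since WAVE or Arp2/3 knockdowns would score as normal. Only the encapsulation assays can then establish an immune defect.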